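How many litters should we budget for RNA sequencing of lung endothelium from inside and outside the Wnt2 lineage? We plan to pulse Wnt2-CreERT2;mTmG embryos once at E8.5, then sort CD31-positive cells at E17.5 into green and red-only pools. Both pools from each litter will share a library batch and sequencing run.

**Best answer:** Batch effects are the usual fear, but processing the pairs together covers that.

Before budgeting, notice that one group is defined by failing to acquire a mark. When marking is incomplete, missed members land in the comparison group, and if they are missed unevenly, the marked group is unrepresentative too. Grafted human neurons can switch off their fluorescent tag, for instance, so recording only glowing cells may understate the graft's maturity.

Your red pool will contain true Wnt2 descendants, including capillary cells. Your "lineage signature" could merely contrast proximal with distal vessels.

Rosa26 reporters can differ over tenfold in recombination, and with this driver the fainter R26R-EYFP labels far more cells than mTmG. Compare them in littermates across several litters, measuring labelled fraction and endothelial composition by flow cytometry. Budget from the EYFP yield, and call the negative pool "unlabelled", because even EYFP misses descendants.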